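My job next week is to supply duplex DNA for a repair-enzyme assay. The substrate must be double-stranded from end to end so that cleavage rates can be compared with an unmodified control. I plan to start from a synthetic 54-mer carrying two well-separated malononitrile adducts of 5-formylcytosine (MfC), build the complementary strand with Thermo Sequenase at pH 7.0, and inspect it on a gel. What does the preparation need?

The natural first move is to top up dATP, on the grounds that MfC reads as T. That would work against me. This polymerase accepts G there as well as A, and it is the A that makes it pause. I can't say why A has that effect, but I can see the cost: unfinished strands would leave partly single-stranded substrate, and I could mistake a difference in duplex content for a difference in repair.

So I want more G going in. I'll set dGTP at 150 µM and dATP at 37.5 µM, with the other two at 75 µM each. Each 10 µL reaction will get 3 pmol primer, 4 pmol template and 2 U enzyme, followed by two hours at 60 °C.

I should also tell whoever runs the assay that the base opposite each adduct will be a mixture of G and A. If they need a defined pair, they need a synthetic complement. For this preparation, there will still be some stalled strands and spare template, so I'll use the G-rich mix and purify the complete duplex before handing it over.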